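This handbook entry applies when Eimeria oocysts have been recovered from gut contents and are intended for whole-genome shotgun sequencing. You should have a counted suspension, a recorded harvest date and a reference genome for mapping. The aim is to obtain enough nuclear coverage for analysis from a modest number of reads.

Allow about five weeks before extraction. Fresh oocysts can give almost no parasite reads, even after careful cleaning.

1. Clean the oocysts on harvest day and agitate them in 2% potassium dichromate at about 21°C. This supports sporulation and suppresses microbial growth. Handle dichromate as a carcinogen.
2. Confirm about 90% sporulation on day three. Do not extract yet, because most of the improvement is still to come.
3. Maintain these conditions until week five. This step matters most, since coverage can increase roughly fortyfold from harvest, probably as host and bacterial DNA decays. Freezing should halt that decay. If pressed, stop at about 16 days and expect to lose around a third of the coverage. Organelles contribute only a small share of parasite DNA, even after waiting.
4. Extract small aliquots weekly and measure parasite nuclear copies per nanogram by qPCR. Proceed at the plateau. This check matters because the evidence is narrow, and the best duration and the effect of refrigeration are unknown.
5. Wash away the dichromate to keep it out of the extract. Bleaching now is sensible, but is not known to substitute for storage.
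6. Open the tough walls with 0.5 mm glass beads, initially in three 30-second bursts, and extract the DNA.
7. Compare yield with count. A million oocysts contain about 0.5 µg if sporulated or 0.12 µg if unsporulated. Much more suggests foreign DNA, which absorbance ratios cannot reveal.
8. Calculate depth as reads × trimmed read length × nuclear mapped fraction ÷ genome size (about 53 Mb). Get the fraction from a shallow pilot, because even aged material can fall far below theoretical depth. Otherwise, budget for roughly 9× from 15 million reads.
9. After sequencing, check the mapped fraction and classify unmapped reads to identify remaining contaminants.

Skip aging when you need unsporulated or tissue stages. Preparations already shown to be pure may gain little.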